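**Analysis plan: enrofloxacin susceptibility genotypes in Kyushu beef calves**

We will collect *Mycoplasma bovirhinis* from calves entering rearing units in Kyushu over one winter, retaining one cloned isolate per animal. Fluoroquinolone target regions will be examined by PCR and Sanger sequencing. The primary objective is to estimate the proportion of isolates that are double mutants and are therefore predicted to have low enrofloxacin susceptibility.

Every isolate will be typed at parC′ as well as at gyrA and parC. This divergent homolog is present in most Japanese field isolates and often holds the only Ser80 substitution. Omitting it would be expected to cut our estimate by about half, excluding isolates whose enrofloxacin MICs are around 8 µg/mL or above.

DNA from log-phase cultures will be amplified in three target-specific reactions, and the purified products will be sequenced with the same primers. Each run will contain water, PG43T for parC and HAZ2616 for parC′.

We will record GyrA residue 83 and residue 80 of each homolog in separate fields, following *E. coli* numbering. A wild-type parC read will not by itself establish single-mutant status. Isolates with a GyrA change and no Ser80 change in either homolog will be tabulated separately, since that genotype goes with lower MICs.

The primary estimate will be the number of isolates with a GyrA Ser83 substitution plus a Ser80 substitution in ParC, ParC′ or both, divided by the number successfully typed.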